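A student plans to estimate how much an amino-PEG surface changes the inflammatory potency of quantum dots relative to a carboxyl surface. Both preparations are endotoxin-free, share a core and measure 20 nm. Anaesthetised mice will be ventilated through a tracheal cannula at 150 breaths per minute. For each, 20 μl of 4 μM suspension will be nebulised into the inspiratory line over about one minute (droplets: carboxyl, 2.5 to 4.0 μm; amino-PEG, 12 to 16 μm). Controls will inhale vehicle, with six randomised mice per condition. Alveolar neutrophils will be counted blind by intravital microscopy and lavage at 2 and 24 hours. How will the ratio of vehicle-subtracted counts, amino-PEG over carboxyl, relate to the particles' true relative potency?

Alveolar neutrophil counts respond to both the potency of the particles and the amount reaching the alveoli. Each mouse is offered 80 pmol, but the dots travel inside droplets, so droplet size governs where they land, regardless of their shared 20 nm diameter.

The amino-PEG droplets are roughly four times wider. Impaction and settling scale approximately with diameter squared, making those tendencies roughly 15 to 20 times greater. The cannula bypasses the nose, but 12 to 16 μm droplets will still mostly land in the tubing, cannula and large airways, whereas a useful fraction of 2.5 to 4 μm droplets will reach the alveoli. Evaporation during the short transit is unlikely to close that gap. Even if the coatings were equally potent, amino-PEG would give counts near vehicle, and subtracting vehicle cannot correct for missing dose.

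The ratio will therefore probably fall well below the true relative potency, possibly near zero, falsely suggesting that amino-PEG is inert. The student should match droplet sizes by adjusting the formulation or nebuliser, or instil both preparations. They should then measure the core element in distal lung immediately after dosing, and compare the deposited doses needed for equal responses across a short dose series.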